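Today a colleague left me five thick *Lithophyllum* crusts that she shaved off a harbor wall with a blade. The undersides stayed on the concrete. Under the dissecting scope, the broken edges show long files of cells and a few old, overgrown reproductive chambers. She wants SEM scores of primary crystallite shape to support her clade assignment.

Those overgrown chambers are my way in. The basal hypothallus stayed on the wall, but prostrate cells covering a conceptacle roof form a secondary one, where rhomboidal plates should be regular. The long files are perithallus, which, like most epithallus, could mislead me into writing "granular." I'll therefore search near the pore canals and score the outermost wall layer between hypothallial filaments, face-on, in several cells, noting the tissue. Since the evidence is sparse and not every lab agrees, I'll test the tissue difference on a sequenced specimen too.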